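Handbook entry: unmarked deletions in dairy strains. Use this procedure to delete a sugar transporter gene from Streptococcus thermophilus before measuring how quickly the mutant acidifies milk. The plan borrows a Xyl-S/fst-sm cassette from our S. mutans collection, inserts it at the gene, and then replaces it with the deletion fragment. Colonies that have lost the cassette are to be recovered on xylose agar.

This cassette is changing species. The XylR(A7T) and XylR(A7S) versions both select strongly in S. mutans, yet in S. gordonii DL1 at spxB, A7T selects a thousandfold and A7S essentially fails. Your host needs its own comparison.

1. Insert several variants, because any could fail completely.
2. Sequence each whole cassette, because transfer can introduce mutations.
3. Plate independent clones with and without 1% xylose to measure selection, using the parent and a working strain as controls.
4. Continue with a clone that grows normally uninduced and drops roughly a thousandfold or more on xylose.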